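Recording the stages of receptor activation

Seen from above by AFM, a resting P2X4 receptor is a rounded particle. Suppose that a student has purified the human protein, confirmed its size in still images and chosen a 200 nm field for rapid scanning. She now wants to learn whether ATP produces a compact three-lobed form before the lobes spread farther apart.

Use uncoated mica and accept that the receptors will move. Pretreat it for 30 minutes with 1 M KCl in 10 mM Tris-HCl, pH 8.0, then rinse and deposit the protein in calcium-free buffer. Uncage 200 µM caged ATP during scanning. To resolve each stage, align and average about ten particles recorded at the same delay. Immobilization on polylysine is tempting, but changes that otherwise take seconds may then require minutes and millimolar ATP. Because the cause remains uncertain, verify any surface effect with pH and ligand delivery held constant.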